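When switching calcium indicators, it is unsafe to assume that a larger single-spike response means equal or larger stimulus-evoked peaks. In mouse visual cortex, jGCaMP8f, jGCaMP8m and jGCaMP8s all give larger single-spike responses than jGCaMP7f. Yet for gratings imaged at 30 Hz, 8f gives smaller peaks than 7f, 8m gives similar peaks, and 8s gives larger ones. At the 75th percentile across all cells, expect roughly 0.4 times the 7f peak ΔF/F with 8f and about double with 8s. An inherited benchmark can therefore make a normal 8f recording look weak.

Before reusing a benchmark, compare it with control animals expressing the new indicator, at your own stimulus and frame rate. Take each cell's peak ΔF/F at its preferred stimulus and calculate the same summary the benchmark uses, such as the 75th percentile across all cells. Keep baseline, neuropil correction and cell inclusion consistent. Where the values disagree, the first thing to try is rescaling by an indicator ratio measured at a matching stimulus and frame rate.

Identify responsive cells with a statistical test instead of an inherited ΔF/F floor. One workable choice is a one-way ANOVA at P < 0.01 for increased fluorescence during stimulation. By this criterion, 8f and 7f give similar responsive fractions despite their amplitude gap.

One possible explanation for the gap is that 30 Hz sampling misses the brief peaks of 8f, although 8m decays about as quickly after a grating and gives larger peaks. Alternatively, the slower, more nonlinear 7f may build larger signals during spike trains, in which case faster scanning would recover little. Calibrating under matched conditions makes sense under either explanation.

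To check whether sampling matters, record 8f responses at about 120 Hz and compare their peaks with those from every fourth frame, treating blank periods identically because noise inflates maxima. A substantial drop beyond that noise effect makes faster imaging worth trying, while little change means sampling is not the main cause.

These ratios apply to layer 2/3 somata in V1 of lightly anaesthetized mice, with AAV-synapsin expression and 2 s gratings. The ranking is not universal: 8f exceeds 7f for visual responses in non-spiking fly L2 neurons imaged at high speed. For awake or transgenic mice, other layers, other frame rates or time-averaged scores, treat the ratios as unknown.

By default, treat every amplitude benchmark as specific to its indicator, stimulus and frame rate, and judge new recordings against controls that match on all three.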